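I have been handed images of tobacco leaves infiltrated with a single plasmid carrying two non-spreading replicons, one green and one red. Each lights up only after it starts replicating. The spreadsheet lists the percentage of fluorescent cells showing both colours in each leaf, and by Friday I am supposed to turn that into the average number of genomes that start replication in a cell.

That percentage won't be enough. Sharing a plasmid equalises delivery, but one colour may still supply far fewer founders. Doubles then become rarer, and assuming 50:50 could halve my estimate. I need to return to the images and count green-only (G), red-only (R) and double (B) cells per leaf. With independent Poisson founders, the green mean is ln(1 + B/R) and the red mean is ln(1 + B/G). Their sum is the founder number, and the green mean divided by that sum is the green share. I'll report both.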